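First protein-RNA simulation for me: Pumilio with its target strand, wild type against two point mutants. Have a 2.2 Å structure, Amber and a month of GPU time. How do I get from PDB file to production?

I'd use ff14SB/OL3 with SPC/E water and Joung-Cheatham ions, a well-tested protein-RNA combination. ff19SB with OPC is a slower alternative that may suit flexible protein regions better, but OPC can disrupt a protein-RNA interface in microsecond runs. Pumilio may be unaffected, but if you choose OPC, check the wild type's contacts against the SPC/E setup.

- Clean one complex with pdb4amber, keeping crystal waters. Model missing atoms and internal loops, check histidines with PROPKA and by eye, and remove any unwanted 5' phosphate.
- Make both mutants from that model in PyMOL, choosing rotamers without clashes.
- In tleap, solvate in a truncated octahedron with 12-15 Å padding, since Pumilio flexes. Neutralize and add 150 mM KCl.
- Minimize, then heat to 300 K over 200 ps with 10 kcal/mol/Å² solute restraints. Release them over 2-5 ns at 1 bar.
- Run pmemd.cuda with a Langevin thermostat, Monte Carlo barostat, PME, a 9 Å cutoff and SHAKE. Repartition hydrogen masses in ParmEd for 4 fs steps, use ig=-1, and save every 20-50 ps.

Aim for four 500 ns replicas per system, which needs about 200 ns/day. Benchmark first, and shorten runs before dropping below three replicas.

Check that the wild type keeps its base stacking and recognition hydrogen bonds for 100 ns before launching everything. Compare those contacts across replicas over the full runs in cpptraj, after autoimaging. The mutants are unlikely to release the RNA this quickly, so if you need affinity differences, reserve half the month for thermodynamic integration on bound and free protein.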